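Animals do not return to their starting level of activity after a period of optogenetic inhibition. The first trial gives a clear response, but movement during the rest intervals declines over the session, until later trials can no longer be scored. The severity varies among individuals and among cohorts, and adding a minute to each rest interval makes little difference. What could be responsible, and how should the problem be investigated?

The likeliest cause is a cumulative effect of the inhibition, although ordinary decline in the arena can look identical. Failure to recover with an extra minute only argues against a fast process.

1. Prolonged opsin activity can disturb ion gradients, particularly with chloride or proton pumps, and some channel variants close very slowly. Use shorter trials at the lowest effective intensity. Differences in expression or retinal intake could explain the variability.
2. Animals may be habituating, drying out or running short of energy. Let activity plateau before starting, control humidity, and standardize age, feeding and time of day.
3. Illumination may be heating the arena. Measure temperature at the animals' position throughout a session, and add cooling if it climbs.

To separate these, run opsin animals and opsin-free controls through the full protocol, a single initial trial, or an equally long session without stimulation. Decline without stimulation implicates the assay conditions, decline in both illuminated genotypes implicates light or heat, and decline confined to illuminated opsin animals implicates inhibition. Retest after an hour and the next day to distinguish slow recovery from possible damage.

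If gentler settings fail, use one trial per animal and test more animals, or try a silencer with a different mechanism. Your existing first trials remain usable, provided they differ from illuminated controls.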